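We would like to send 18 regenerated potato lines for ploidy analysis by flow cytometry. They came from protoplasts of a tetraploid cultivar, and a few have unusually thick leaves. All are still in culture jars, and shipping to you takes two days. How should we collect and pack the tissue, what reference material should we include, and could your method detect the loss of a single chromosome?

Send live shoots, ideally rooted in small, sealed plastic tubs of firm medium, and keep a copy of every line. Otherwise, cut three or four young, expanded leaves per line on the day of dispatch and bag them with barely damp paper towel. Avoid callus and yellowing tissue, and don't freeze or fix anything. Use an insulated box, adding a wrapped cool pack for cut leaves, and ship on Monday or Tuesday. Check plant health paperwork first if the parcel crosses a border.

The essential reference is the parent cultivar, preferably grown in the same culture conditions and never taken through protoplasts. Send several shoots, plus a known diploid potato if you have one. Label each line and flag those with thick leaves, as they may have doubled to octoploid, which is common after protoplast culture. Flow cytometry shows that readily and can also reveal mixoploids.

It cannot reliably detect the loss of a single chromosome. One of 48 is about 2% of the DNA, too close to routine measurement variation, so a tetraploid result does not exclude aneuploidy. For the lines you intend to keep, use low-coverage sequencing against the parent, which identifies the affected chromosome and large segmental changes. Root tip counts are a cheaper option if someone is practised with potato's small chromosomes.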